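To count monkey blood cells that make interferon, immunologists stimulate them, block secretion and stain the trapped protein. Anything released before the block goes unseen. Sooty mangabey cells respond quickly and stop early, so a late block can make them look unresponsive. A process observed too late may seem hardly to have happened.

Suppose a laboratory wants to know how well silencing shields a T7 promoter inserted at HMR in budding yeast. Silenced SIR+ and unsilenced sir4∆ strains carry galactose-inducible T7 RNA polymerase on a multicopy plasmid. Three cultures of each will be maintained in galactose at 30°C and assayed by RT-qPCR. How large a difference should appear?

Here too, the measurement comes long after the trigger, giving an early contrast time to fade. Galactose corresponds to the stimulus, and the gap between strains to the brief response. The mechanism differs, since this gap closes as the silenced strain catches up, perhaps through fleeting openings in its chromatin. Expect only about 2.5-fold repression, which would suggest a feeble barrier.

Silenced chromatin actually represses this polymerase about 200-fold two hours after induction, and leaks with prolonged exposure. Grow the cells in 2% raffinose, add galactose to 2%, and sample at 0, 0.5, 1, 2, 4 and 8 hours. Compare at two hours, provided the sir4∆ signal is strong and SIR+ is still near baseline.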